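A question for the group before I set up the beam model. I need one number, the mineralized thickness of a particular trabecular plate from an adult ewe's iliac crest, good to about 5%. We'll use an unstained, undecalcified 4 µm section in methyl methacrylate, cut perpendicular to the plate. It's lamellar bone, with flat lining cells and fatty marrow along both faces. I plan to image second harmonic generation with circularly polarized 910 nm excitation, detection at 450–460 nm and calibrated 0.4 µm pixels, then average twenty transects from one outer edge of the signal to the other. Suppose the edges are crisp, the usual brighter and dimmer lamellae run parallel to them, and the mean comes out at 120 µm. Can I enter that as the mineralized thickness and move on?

Second harmonic signal in bone comes from collagen, so its outer edges mark the collagenous matrix whether or not it is mineralized. The main way the number could mislead is therefore osteoid. At a typical seam width of 10 µm on each face, a 120 µm reading would contain only 100 µm of mineralized bone, well outside the tolerance. Such seams, however, belong to forming surfaces, normally covered by plump osteoblasts. This plate is adult lamellar bone with flat lining cells and fatty marrow on both faces, which indicates resting surfaces. The unmineralized layer there is typically a micrometre or less, so it would add at most about 2 µm in total, under 2%.

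The surrounding materials could widen the profile if they contributed light of their own. Methyl methacrylate resin is amorphous and gives essentially no second harmonic. Marrow fat is largely extracted during embedding, and any third harmonic from interfaces would fall near 303 nm, far outside the filter. There is no stain to fluoresce, and the narrow band around 455 nm admits little autofluorescence. Crisp edges parallel to the lamellae also fit a true bone boundary.

The profile could instead be too narrow if an outer lamella went dark. Circular polarization removes the dependence on fibre direction within the section plane, although fibres pointing out of that plane remain dimmer. Here the dim lamellae are visible, so there is no particular reason to suspect a missing one at the surface.

Preparation and geometry leave little else. Dehydration and polymerization can shrink marrow away from bone, but change the dimensions of mineralized matrix only slightly. Splits from sectioning large enough to matter would show as gaps in the lamellar pattern. The perpendicular cut removes inflation from obliquity, and an error of one pixel at each edge totals 0.8 µm, about 0.7%. Twenty transects adequately average the local variation in this particular plate.

Yes, with high confidence the measurement is good to about 5%. Enter 120 µm as the mineralized thickness and move on.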